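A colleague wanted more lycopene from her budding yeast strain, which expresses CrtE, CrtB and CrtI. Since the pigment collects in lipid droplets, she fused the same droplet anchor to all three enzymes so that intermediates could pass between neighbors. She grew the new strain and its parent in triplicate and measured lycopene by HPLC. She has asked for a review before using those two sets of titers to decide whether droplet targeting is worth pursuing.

The titer of a strain with several anchors reflects both the benefit of relocation and its costs, because anchored proteins appear to compete for limited droplet surface. Her triple fusion could therefore yield much less than one well-chosen fusion. Her comparison also cannot separate crowding from damage to an individual enzyme. I recommend rebuilding with one anchored enzyme per strain.

1. Rank the enzymes by how strongly their substrates prefer oil. CrtI leads because phytoene is a hydrocarbon, whereas CrtE and CrtB use charged diphosphates.

2. Make inward-facing and cytosol-facing anchors by removing one arm from a droplet protein's hydrophobic hairpin. Retain the hinge with its proline and positive residues, or the fusion will stay cytosolic. Attach each anchor at a terminus the enzyme tolerates.

3. Measure titers in four strains: the parent, CrtI facing inward, CrtI facing the cytosol, and CrtE facing the cytosol. Leave the remaining enzymes unanchored. Turning CrtE inward could cut it off from its soluble substrates. CrtB can wait, since anchoring a middle enzyme can lower output.

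4. Confirm droplet localization by microscopy. Then treat gently prepared lysates with proteinase K and blot them. Exposed cargo should disappear and inward cargo should persist, although protection is only indirect evidence of orientation.

5. Combine only fusions that beat the parent, and grow each combination beside both the parent and the best single fusion. The latter is the deciding comparison, since a combination can beat the parent while giving up much of the available gain.

6. Blot each protein alone and co-anchored. Lower abundance in the combination suggests competition, especially if enlarging the droplets with oleic acid recovers some titer.

She should be prepared for a modest gain, perhaps twofold. The evidence covers few pathways, and labs differ on whether co-anchoring costs anything, so she needs step 5 to settle it for her strain.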